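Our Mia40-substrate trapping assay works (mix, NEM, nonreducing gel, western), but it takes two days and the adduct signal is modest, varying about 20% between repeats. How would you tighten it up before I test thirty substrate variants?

I would replace the western with direct in-gel detection, since transfer and antibodies probably account for much of your time and scatter. A 20% spread is ordinary for a western. Assuming you use purified proteins, try 5 to 10 µM substrate with a two- to threefold excess of Mia40, loading 1 to 2 µg of substrate for Coomassie or less for a fluorescent stain. That gives you same-day results. If the variants are hard to purify, radiolabelled in vitro translation products and phosphorimaging are a good alternative.

For more adduct, standardise the starting redox states. Reduce substrates with 10 mM DTT for 30 minutes, desalt thoroughly just before use into degassed buffer at pH 7 with 1 mM EDTA, and measure concentration afterwards. Use single-use aliquots from one batch of oxidised Mia40. Quench with fresh NEM at 20 to 50 mM final in SDS buffer, or use 10% TCA followed by NEM if the adduct is short-lived.

Run a wild-type time course first, from about 15 seconds to 30 minutes at a fixed temperature. The adduct is an intermediate, so you may be sampling past its peak. Choose one point on the rise and one near the maximum, and use a multichannel pipette to start and stop reactions consistently.

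Put wild type on every gel, express adduct as a fraction of the Mia40 input and normalise to that reference. Include controls without Mia40 and with DTT, keeping the reduced lane apart. Once wild-type repeats agree to around 10%, screen the variants in three independent runs with their order shuffled. If you must keep the western, use fluorescent secondaries within a verified linear range.

Follow up hits with a full time course and an AMS shift assay of substrate oxidation, because less adduct can mean either poorer capture or faster release.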